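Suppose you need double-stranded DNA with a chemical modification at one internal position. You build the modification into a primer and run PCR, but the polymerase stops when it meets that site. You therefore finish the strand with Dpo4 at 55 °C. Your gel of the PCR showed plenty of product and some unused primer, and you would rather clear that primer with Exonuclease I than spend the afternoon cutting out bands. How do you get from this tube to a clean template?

You put it through a column first, as soon as the 55 °C incubation ends. Then you add a compatible magnesium-containing buffer, digest at 37 °C, inactivate the exonuclease, and purify once more.

Why bother, when the exonuclease works perfectly well in the original buffer? Think about what else is in there. Dpo4 comes from a thermophile, but it still works at 37 °C, and it has nucleotides to spare. As you cool the tube, primers begin sticking to each other through a few bases. Now two enzymes are competing for them. Any pair that Dpo4 extends becomes a duplex, which Exonuclease I cannot digest, and you have no guarantee that digestion wins. The column ends that race by taking away the polymerase and nucleotides, even if some primer slips through.

You may skip that column only if a sensitively stained denaturing gel shows that PCR used up the primers. The evidence is one laboratory's qualitative experience, with no established safe primer level, so compare gels before and after digestion and look for new short products.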